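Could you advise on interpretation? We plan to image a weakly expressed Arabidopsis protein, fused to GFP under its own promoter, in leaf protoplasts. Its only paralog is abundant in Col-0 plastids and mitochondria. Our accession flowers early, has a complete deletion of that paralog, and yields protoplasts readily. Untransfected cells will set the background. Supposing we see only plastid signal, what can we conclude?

Chlorophyll fluorescence is the obvious concern, but your untransfected cells account for it. More interesting is the pairing of a faint protein with a prominent relative. For unknown reasons, a redundant, abundant paralog can leave one of the faint protein's compartments undetectable, which would make a plastid-only list too short.

That requires the paralog to be in the cells, however, and your accession cannot make it. You already have the background in which such a pool would be sought.

Read the images in the ordinary way, with no additional genotype. Confirm plastid overlap in single sections, and report that the fusion localises to plastids, with no mitochondrial signal detected, naming the accession and promoter.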